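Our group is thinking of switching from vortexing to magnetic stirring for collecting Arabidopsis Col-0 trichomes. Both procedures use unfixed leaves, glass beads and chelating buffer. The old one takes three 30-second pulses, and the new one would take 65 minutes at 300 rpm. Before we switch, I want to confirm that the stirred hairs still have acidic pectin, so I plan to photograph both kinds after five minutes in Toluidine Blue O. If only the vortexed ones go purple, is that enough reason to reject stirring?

Those photographs would make the stirred trichomes appear to lack pectin that they actually have. In Col-0, five minutes of Toluidine Blue O turns most vortexed trichomes pink-purple and leaves most stirred ones clear or faint. After an hour, both are pink-purple, the colour that indicates acidic pectin. Equal staining times are therefore not enough, because the shared time must also be long enough for the slower sample.

Here is how to run your comparison.

1. Prepare both suspensions from the same batch of plants. Handle them alike apart from the release procedure that you are testing. Adding or omitting a density gradient will not remove the delay.
2. Make up the dye. A reasonable conventional start is 0.02% (w/v) in water, which is its strength before mixing, with staining at room temperature.
3. Add 20 µL of dye to 20 µL of each suspension.
4. Leave both tubes in the dark for at least an hour, giving them the same time. This is the change that matters most.
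5. View them under brightfield, and expect pink-purple trichomes from both procedures. Judge the hairs themselves, ignoring adhering clumps, and don't treat an odd pale hair as proof of absent pectin.
6. For independent confirmation, stain a separate portion with Ruthenium Red. It also detects pectin and needs no extra time after stirring.

Describe the outcome as pectin being present. Vortexing could speed dye entry by damaging cells, or the longer soak in chelator could extract or modify some pectin, and neither explanation has been confirmed. Uniform staining with either dye would not rule out a partial loss.

Don't reject stirring over a pale five-minute picture. Make the decision from the hour-long stain, and if you switch, write that hour into the protocol and use stirring for every sample in a given comparison.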